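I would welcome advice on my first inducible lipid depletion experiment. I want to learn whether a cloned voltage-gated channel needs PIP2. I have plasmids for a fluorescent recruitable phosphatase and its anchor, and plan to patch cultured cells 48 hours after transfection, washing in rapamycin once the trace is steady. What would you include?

Include cells with dead phosphatase plus anchor, matched for DNA amount and expression time. Even a steady trace can already be suppressed, which within-cell ratios miss: in HEK293 and CHO cells, uninduced Pseudojanin plus anchor almost wipes out KCNQ1/KCNE1 current. Experience differs across labs and channels, so check your combination. Patch fluorescent cells, rejecting none for weak current, and compare current per picofarad two minutes after break-in, before rapamycin. With equal baselines, proceed using time-matched dead controls. With a lower active baseline, report the deficit and interpret responses as concerning only the leftover current.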